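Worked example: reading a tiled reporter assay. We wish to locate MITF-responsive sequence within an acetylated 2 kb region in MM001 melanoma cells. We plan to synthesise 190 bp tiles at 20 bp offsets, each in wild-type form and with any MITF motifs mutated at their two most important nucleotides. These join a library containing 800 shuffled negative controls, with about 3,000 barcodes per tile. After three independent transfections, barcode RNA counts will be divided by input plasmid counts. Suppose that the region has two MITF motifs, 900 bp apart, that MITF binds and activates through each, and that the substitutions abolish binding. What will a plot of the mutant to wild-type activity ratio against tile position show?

A tile without a motif is identical in its two forms, so its ratio is 1. A tile containing a functional motif loses MITF activation when mutated, so its ratio falls below 1. With 190 bp tiles stepping by 20 bp, each motif lies within about nine consecutive tiles. The motifs are 900 bp apart, so no tile contains both.

Could truncation exaggerate a motif's importance by removing sites that would compensate for it? That would matter if we were asking whether either motif is indispensable in the intact enhancer. Here we are locating responsive sequence, and separating the sites helps, because neither can mask the loss of the other.

The plot will therefore show a baseline near 1 with two troughs, each roughly nine tiles or 180 bp wide. Their depths may differ with motif strength and flanking sequence. Plotted by tile midpoint, the troughs will lie about 900 bp apart, each centred approximately on one MITF motif.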